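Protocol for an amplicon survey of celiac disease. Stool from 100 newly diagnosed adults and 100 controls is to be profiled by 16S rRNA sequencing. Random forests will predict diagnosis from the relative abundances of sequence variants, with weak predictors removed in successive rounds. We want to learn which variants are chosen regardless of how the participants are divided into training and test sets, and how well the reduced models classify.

Variants will be ranked by Gini importance as the starting choice. SHAP may seem the more principled option, but in shotgun gut case-control cohorts of up to a few hundred people, it leaves fewer features above the knee in every split. Accuracy is similar, so AUC would not reveal the loss. Amplicon data lie outside that setting, and laboratories disagree even on shotgun data, so the plan includes a direct check.

1. We will draw ten 80/20 train/test splits and fit 20 forests, with different seeds, in each training set.
2. Within each split, we will average `feature_importances_` over the 20 forests.
3. We will sort the averages in descending order and retain variants above the knee, taken as the point farthest from the line joining the curve's ends.
4. We will also rank by mean absolute SHAP value from the same first-round forests. For both metrics, we will count variants selected in all ten splits, first at their own knees and then with the same number taken per split. Since Gini favors predictors with many distinct values, we will confirm that its extra variants are not merely those with the fewest zeros and ties.
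5. We will refit on the survivors for up to five rounds, saving the lists and median AUC each time.
6. At the round with the best median AUC, we will tabulate variants kept in ten splits, in at least eight, and at least once. The unpruned AUC will appear alongside, because pruning taxa can reduce accuracy.
7. If very few variants remain, we will fit a forest on only those dropped since round one. Should its held-out AUC stay high, we will try an earlier round's list first.

The selected variants will be described as candidates, since a longer list is no proof of truer markers. Unless step 4 contradicts the choice, the Gini consensus will be our primary result.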